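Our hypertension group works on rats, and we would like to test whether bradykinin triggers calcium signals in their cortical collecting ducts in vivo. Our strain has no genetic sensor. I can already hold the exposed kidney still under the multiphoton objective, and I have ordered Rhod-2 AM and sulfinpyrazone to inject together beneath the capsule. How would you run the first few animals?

I would micropuncture distal tubules or the adjoining interstitium, slowly delivering roughly 100–200 µM dye and imaging 30 minutes later. In mice, the subcapsular route stains proximal tubules yet scarcely marks collecting ducts, with or without sulfinpyrazone, and empty cells look unresponsive. Applying this to rats is an extrapolation, so first establish that duct cytoplasm is clearly brighter than in uninjected cortex.

Film for equal periods before and after bradykinin or vehicle. Free-flowing mouse ducts can flash to around three times resting fluorescence spontaneously, so a peak alone proves no drug effect.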